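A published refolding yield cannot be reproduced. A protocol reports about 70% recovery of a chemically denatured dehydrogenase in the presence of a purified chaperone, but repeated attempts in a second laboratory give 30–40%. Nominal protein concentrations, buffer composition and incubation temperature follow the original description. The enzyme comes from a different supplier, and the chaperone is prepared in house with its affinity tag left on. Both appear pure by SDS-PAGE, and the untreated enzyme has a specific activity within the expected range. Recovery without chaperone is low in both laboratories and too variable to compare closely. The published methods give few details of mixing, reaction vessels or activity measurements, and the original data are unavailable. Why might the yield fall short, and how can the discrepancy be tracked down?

The likeliest cause is aggregation during dilution, which depends strongly on mixing. Test these in order:

- Mixing or adsorption may differ. Dilute rapidly into stirred buffer already containing chaperone, and compare ordinary with low-binding tubes.
- Recovery may be defined differently. Use a native control with matched residual denaturant and incubation, and follow refolding to its plateau. An ATP-independent chaperone may delay subunit assembly in the assay, making initial rates undercount recovery. Record for 30 minutes or more and, if traces accelerate, use the steepest linear segment.
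- The chaperone may be less active. Titrate it up to fourfold higher. If recovery rises, try tag removal and a fresh preparation.
- The enzyme may differ. Check species and isoform, remove any ammonium sulfate, remeasure concentration and use fresh denaturant and reductant.

Better recovery at lower enzyme concentration, with the chaperone ratio fixed, points to aggregation. If the gap persists, request the authors' proteins and substitute one at a time.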